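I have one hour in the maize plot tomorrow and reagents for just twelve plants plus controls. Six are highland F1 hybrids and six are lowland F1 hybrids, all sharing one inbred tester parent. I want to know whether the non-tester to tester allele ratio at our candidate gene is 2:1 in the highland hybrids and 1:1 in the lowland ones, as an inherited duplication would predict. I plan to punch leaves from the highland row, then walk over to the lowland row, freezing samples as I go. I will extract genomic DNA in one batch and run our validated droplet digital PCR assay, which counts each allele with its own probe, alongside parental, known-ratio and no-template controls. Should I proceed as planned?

What you'll write down is a ratio of two concentrations, each calculated from the fraction of droplets positive for one probe. To get there, the inherited copies have to be present in the leaf, survive extraction, separate into droplets and amplify. So let's see where the ratio could move while the inheritance stays the same.

The walk catches my eye first, because all the highland plants get sampled earlier and from a different row. If you were measuring RNA, an hour of changing light and temperature could favour one allele. But you're counting genomic DNA, and that walk won't change which copies a plant inherited. Even if some leaf cells have replicated their genomes extra times, both alleles should rise together. Alternating rows would buy you nothing.

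Could a bigger punch or a longer wait in the cold matter? Either might change the yield, but the tester allele comes from the same nuclei and goes through the same tube, so yield cancels. Unequal probe performance wouldn't necessarily cancel, although endpoint counting tolerates modest differences in efficiency, and your parental and known-ratio controls would expose cross-reaction or dropout.

Separation into droplets deserves more thought. Two tandem copies on one DNA fragment would land together and count once, pulling a true 2:1 towards 1:1. However, cutting or fragmenting the template is a routine part of droplet copy number work, and you have an assay already validated for counting these alleles. I'm taking that validation to cover template preparation, and nothing you describe departs from it.

That leaves whether six plants per group is enough. Each plant carries its own reference, and a twofold difference is far larger than the usual counting error of this method. If the duplication isn't fixed in the highland parents, you should see individual plants near either ratio, which would itself be informative.

I can't tell you whether the duplication is there, but I'm confident this is a sound test of it. Go ahead as planned, highland row and then lowland.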